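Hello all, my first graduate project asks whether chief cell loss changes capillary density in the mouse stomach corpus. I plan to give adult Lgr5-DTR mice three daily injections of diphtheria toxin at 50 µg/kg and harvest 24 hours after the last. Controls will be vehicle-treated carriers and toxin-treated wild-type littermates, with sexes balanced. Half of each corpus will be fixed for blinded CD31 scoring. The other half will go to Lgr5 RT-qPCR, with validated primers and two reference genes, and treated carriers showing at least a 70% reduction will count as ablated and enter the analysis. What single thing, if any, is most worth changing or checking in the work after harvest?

The two control groups cover the knock-in allele and receptor-independent effects of the toxin, and blinding protects the CD31 scoring. Validated primers and two reference genes should give a sound measurement of Lgr5 RNA. What I need to work out is whether a 70% fall in that RNA identifies mice that have lost their chief cells.

Loss of the driver transcript is a natural check when the population of interest is defined by that gene, as with Lgr5 stem cells in the intestine. It requires the transcript to mark most of the target cells and to stay reasonably constant per surviving cell. In the corpus, as I recall, Lgr5 marks only a subset of chief cells at the gland base, with uneven regional coverage. The toxin should preferentially kill the cells expressing the most Lgr5, so the transcript could fall steeply while many chief cells remain. Conversely, surviving or regenerating cells might raise Lgr5 over the three days since the first dose, making a well-injured stomach fail the threshold. I am less sure of that second effect, on which results differ between labs, but the first is enough to break the inference.

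Better normalisation or a stricter cutoff would not help, and neither control group reveals how many chief cells remain in a treated carrier. Because this assay decides which animals enter the analysis, the error would reach the main result. Unchanged capillary density could be read as showing that chief cell loss has no effect when little loss had occurred. The fixed half already offers a direct measurement, in the same region where the vessels are scored.

The risk of misclassifying ablation is substantial enough that I would replace the Lgr5 inclusion rule with blinded counts of chief cells per gland, stained for a marker such as gastric intrinsic factor on sections adjacent to those used for CD31. I would keep all treated carriers in the comparison and interpret capillary density against that measured loss.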